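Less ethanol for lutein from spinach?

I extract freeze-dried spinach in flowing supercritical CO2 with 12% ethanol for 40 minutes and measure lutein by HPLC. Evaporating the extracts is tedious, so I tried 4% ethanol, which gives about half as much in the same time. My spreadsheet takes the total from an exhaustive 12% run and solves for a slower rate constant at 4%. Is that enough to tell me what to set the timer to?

Not yet, because your spreadsheet assumes that both fluids eventually reach the same total. At 4%, the yield might already have flattened at a lower level, or it might still be climbing and nearly catch up. Published results go both ways, and one endpoint cannot tell you which applies to your spinach.

Collect fractions every 10 minutes at both ethanol levels for at least 80 minutes. Plot calibrated cumulative lutein per gram against F = flow × time / spinach mass. Keep absolute units, since scaling each curve to 100% hides the difference. Fit Y = A × (1 − exp(−kF)) with a separate plateau A and rate constant k for each level.

Now multiply your 40-minute ratio by the 4% run's own gain, Y(80 min)/Y(40 min). If that curve has flattened, expect a gain near 1.1, which takes your half to only about 55%. If it is still rising, use the measured gain, which can be much larger.

To confirm a low plateau, re-extract the residue at 12%. Fresh lutein means the weaker fluid left product behind.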